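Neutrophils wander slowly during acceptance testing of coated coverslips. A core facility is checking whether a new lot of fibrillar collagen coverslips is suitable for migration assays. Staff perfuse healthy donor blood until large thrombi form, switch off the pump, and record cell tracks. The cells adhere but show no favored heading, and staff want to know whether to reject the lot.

Suspect the idle pump first. Without moving blood, even healthy neutrophils lose speed and direction, probably because attractant trails from growing thrombi fade. Flowing buffer will not fix this.

Retest a fresh coverslip with hirudinated whole blood at 100 s⁻¹, setting flow to shear × channel width × height²/6. Allow ten minutes for thrombi to form, then track for twenty with perfusion unchanged. Look for crawling against the stream before judging the lot. The supporting evidence is modest, so confirm the cause with a stopped chamber from the same donor.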